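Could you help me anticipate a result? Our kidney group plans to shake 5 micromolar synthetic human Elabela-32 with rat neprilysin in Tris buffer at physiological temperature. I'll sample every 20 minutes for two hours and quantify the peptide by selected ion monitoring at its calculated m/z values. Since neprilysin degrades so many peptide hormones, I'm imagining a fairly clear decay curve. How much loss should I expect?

You may see nearly half of that signal disappear, but expect no detectable cleavage. Elabela-32 resists rat neprilysin and oxidizes during this kind of incubation. The oxidized form starts as a small fraction and can approach half the total by two hours. It is still full length, but its ions lie outside your windows, so your curve would give a spurious proteolytic half-life. Here is how I would run it.

1. Survey the reaction before selecting ions. Collect full scans from m/z 300 to 1200 at 0 and 120 minutes to see the extent of oxidation with your own reagents, and search for fragments too. Each oxygen adds 16 Da, so a 5+ ion moves by 3.2 and an 8+ ion by 2.0.

2. Resolve any doubtful shift. Cleavage within the disulfide loop adds 18 Da without freeing a fragment. Reducing the disulfide will distinguish that from oxidation.

3. Acquire both the unmodified and oxidized full-length ions at every time point, with an internal standard in each sample. This is the change that matters most.

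4. Calculate T = (unmodified area + oxidized area) / internal standard area. Your uncleaved fraction is T at each time divided by T at zero, and it should stay near one.

5. Examine the trend in T, which relies on the forms responding similarly per mole. If it drifts as oxidation grows and the scans contain no fragments, try an oxidized calibration standard first.

You may be tempted to subtract a no-enzyme tube instead. The source of the oxidation is unsettled: it could be something in the enzyme preparation, or air or trace oxidants acting regardless. Use that correction only after side-by-side incubations, scanned promptly, show the same rise with and without enzyme.

Plot the summed fraction, and report no detectable cleavage unless it falls with fragments appearing alongside.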